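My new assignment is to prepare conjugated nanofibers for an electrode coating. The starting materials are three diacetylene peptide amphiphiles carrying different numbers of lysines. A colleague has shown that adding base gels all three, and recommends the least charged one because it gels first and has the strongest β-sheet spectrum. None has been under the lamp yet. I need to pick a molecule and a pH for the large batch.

The essential step is to irradiate all three across a pH range, including conditions where they remain fluid, and measure the polymer directly. Adding base and dropping lysines both reduce charge. That encourages assembly, but the reaction seems to require a particular alignment that the strongest assembler may lack. Even a convincing β-sheet can be almost unreactive.

I'll dissolve each at roughly 5 mM in unsalted water and try pH 5, 7 and 9, plus my colleague's gelling condition. Under one lamp, I'll collect spectra between half a minute and sixty minutes. My score will be the area under the absorbance curve from 400 to 700 nm, less the unexposed baseline. A640/A530 will tell me about blue, ordered polymer, although neither number is a percent yield.

For acidic peptides I would expect neutral pH to be a sensible start, but that rests on little evidence, and these cationic ones may peak elsewhere. A single charged residue can change the signal twofold or more, so each molecule gets its own finer pH scan. I'll scale up the top scorer whether or not it gels.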